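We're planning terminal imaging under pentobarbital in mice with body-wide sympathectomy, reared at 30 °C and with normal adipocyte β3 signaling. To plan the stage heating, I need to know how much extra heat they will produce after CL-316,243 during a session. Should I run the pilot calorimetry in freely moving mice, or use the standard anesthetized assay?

You needn't fear that denervated fat will ignore the drug, since its receptor pathway works. Your plan does resemble those in which one intervention disables two things and only one gets blamed. An S6K1 inhibitor, for example, stops the kinase's catalysis but possibly removes a noncatalytic function too. Similarly, sympathectomy affects the circulation as well as fat, and pentobarbital can markedly blunt these animals' response, probably by restricting oxygen supply. Anyone estimating their brown fat capacity would need awake measurements and tissue respirometry.

But the error lies in attributing the shortfall to fat, and you aren't attributing it to anything. You want heat output under pentobarbital, so any blunting belongs in your answer. Use the anesthetized assay, with the doses, temperature and timing planned for imaging, and take the rise over baseline as your estimate.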